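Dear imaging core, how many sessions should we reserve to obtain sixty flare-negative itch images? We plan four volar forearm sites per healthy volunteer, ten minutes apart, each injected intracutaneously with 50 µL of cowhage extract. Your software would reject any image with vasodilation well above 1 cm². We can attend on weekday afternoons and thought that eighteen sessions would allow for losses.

Your count assumes a pass rate that belongs to another method of application. An agent placed at a new depth can engage cells it previously never reached, and the resulting failures are systematic, so extra replicates make a poor remedy.

In your case, moving from spicules to a needle probably brings cowhage to deeper mechano-insensitive C-fibres, which spread vasodilation through the axon reflex. We would expect to reject most of your images, and the survivors might just be weak responses.

Cowhage gives about 1 cm² on spicules, but injected extract gives about 14 cm², so please change the stimulus before reserving a block. Use spicules, or inject 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL in synthetic interstitial fluid, pH 7.4. Book a few pilot sessions first, with vehicle and histamine sites to check the cutoff, since local responses can slightly exceed it. Count the trials with no spreading flare and peak itch of at least 1 out of 10, and divide sixty by the usable yield per session.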